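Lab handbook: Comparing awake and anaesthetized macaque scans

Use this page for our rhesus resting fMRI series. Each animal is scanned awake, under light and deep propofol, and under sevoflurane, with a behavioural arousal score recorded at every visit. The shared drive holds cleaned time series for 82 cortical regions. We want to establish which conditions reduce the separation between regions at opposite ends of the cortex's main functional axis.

Regional positions arise from correlating time series, pruning each row, converting row similarities into affinities and applying diffusion map embedding. Separation is the first gradient's maximum minus minimum, so it depends on each choice.

1. Register cosine similarity at 10% density as primary. The conventional normalized angle at 10% can miss contraction, possibly because it flattens contrast between already sparse rows.
2. Also run normalized angle at 10%, 50% and 90% density (BrainSpace sparsity 0.9, 0.5 and 0.1). Retaining weaker connections can expose state differences.
3. Hold alpha at 0.5, because it has little influence.
4. Verify that all affinity graphs are connected, and otherwise raise density throughout. Fragmentation inflates range.
5. Contrast states within identical settings and tabulate every standardized effect, because choosing by significance exaggerates findings.
6. Inspect second-gradient range and dispersion (summed squared distances from the centroid across three gradients), since changes can lie elsewhere.
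7. Check that directions agree across variants and that range returns with arousal. These recommendations rest on few animals and no direct test between pipelines.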